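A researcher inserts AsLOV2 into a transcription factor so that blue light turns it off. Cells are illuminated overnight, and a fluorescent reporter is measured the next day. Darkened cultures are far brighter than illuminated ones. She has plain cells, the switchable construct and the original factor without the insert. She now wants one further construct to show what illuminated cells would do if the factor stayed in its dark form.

**1. Which mutant should she make, and why?**

She should make Q513L, numbered as in full-length phototropin, which disrupts the relay between the flavin and the Jα helix. The customary C450V blocks adduct formation but can still respond tenfold or more as reporter accumulates overnight. C450A blocks the same step and cannot be assumed safer. The lit mimic I532E/A536E can also keep switching.

**2. How should she check it?**

Findings differ among laboratories, and Q513L may not lock every fusion. She should therefore test the mutant, the parent and the factor without the insert, both in darkness and at her real light intensity and duration. For each, she calculates (dark − background)/(light − background), taking background from plain cells. A response in the mutant but not in the insert-free factor suggests residual switching rather than phototoxicity.

**3. Is a ratio of one sufficient?**

No, because an inactive protein gives that ratio too. The mutant's absolute output must also resemble that of the parent kept in darkness.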